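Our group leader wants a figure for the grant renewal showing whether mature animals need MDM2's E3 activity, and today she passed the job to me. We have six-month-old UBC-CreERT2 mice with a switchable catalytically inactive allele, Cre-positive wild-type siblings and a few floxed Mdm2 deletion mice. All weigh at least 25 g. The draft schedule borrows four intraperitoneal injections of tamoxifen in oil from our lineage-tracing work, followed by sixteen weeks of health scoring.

What catches my eye is oil entering the abdomen on the very days that p53 starts to pile up. That route is fine for our tracing lines, but here it can produce diarrhea and gut damage severe enough to end the experiment. Only mutants would suffer, so my figure would look well controlled while overstating lethality.

I will amend the protocol to inject beneath the back skin, changing sites and checking for seepage. At 20 mg/mL, I need 150 µL for the initial 3 mg and 100 µL for each of three daily 2 mg doses.

Since this advice rests on little data, I will pilot it, with daily weighing and tissues taken 5 and 10 days in. Survival only counts if allele-specific PCR and p53 accumulation show good induction. The deletion mice give me another check, as they should lose weight by about day 4 even with this route.

For the full run, I want both sexes, a separate tally of male hernias, plasma lipase and liver enzymes, and recombination measured again at week sixteen.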